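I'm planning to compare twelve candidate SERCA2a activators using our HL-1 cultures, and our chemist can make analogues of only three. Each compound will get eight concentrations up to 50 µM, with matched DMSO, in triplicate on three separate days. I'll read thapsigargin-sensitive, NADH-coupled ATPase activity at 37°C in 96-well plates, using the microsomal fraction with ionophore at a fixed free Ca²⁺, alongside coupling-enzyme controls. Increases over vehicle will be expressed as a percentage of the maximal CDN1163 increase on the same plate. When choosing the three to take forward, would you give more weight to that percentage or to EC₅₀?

The size of the increase is likely to be your more dependable number. SERCA activation is often modest, and hydrophobic compounds may run out of solubility before reaching a plateau, leaving EC₅₀ poorly defined or deceptively low. Your chemist also probably has a better chance of improving potency than of creating efficacy.

Both numbers, though, depend on the free Ca²⁺ you fix. At saturation, a compound that raises the pump's calcium affinity could look inactive, even though it might be the most useful one in a relaxing myocyte. With very little calcium, the thapsigargin-sensitive rate becomes a small difference between larger background rates, a real risk with HL-1 microsomes. Near half-maximal activation, you should see gains in either affinity or turnover while retaining a measurable signal.

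I am less worried about the rest. The ionophore prevents accumulated calcium from stalling the pump, the coupled system regenerates ATP, and NADH exhaustion would be obvious in the traces. Your coupling-enzyme controls and thapsigargin subtraction cover the main false positives. A small CDN1163 response could make the percentages swing between plates, but it cannot reorder compounds within one, and your vehicle wells will show whether a large percentage merely reflects a small denominator.

I would therefore give more weight to the percentage, after running one calcium titration on your microsomes, with and without CDN1163, and fixing buffered free Ca²⁺ near the vehicle half-maximum, probably a few hundred nanomolar. If CDN1163's increase there is not comfortably above well-to-well scatter, rank on percentage over vehicle instead. Take forward the three with the largest concentration-dependent increases that hold on all three days, and let EC₅₀ break ties only where the curves plateau.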